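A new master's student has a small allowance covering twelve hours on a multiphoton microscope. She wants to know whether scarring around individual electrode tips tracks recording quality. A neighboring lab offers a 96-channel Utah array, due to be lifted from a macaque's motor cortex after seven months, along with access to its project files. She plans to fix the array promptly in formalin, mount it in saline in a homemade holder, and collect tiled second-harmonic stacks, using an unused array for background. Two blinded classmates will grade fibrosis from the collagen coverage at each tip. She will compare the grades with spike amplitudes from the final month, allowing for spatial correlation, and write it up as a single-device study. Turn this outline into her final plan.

An explanted array carries only the tissue that came away with it. Lifting it tears through the very interface being studied, so a bare tip may have had little scar or may have left a firm capsule in the cortex. The tips also pass through surface tissue on the way out and may pick up meningeal collagen. How much this will scramble the grades is unknown, but the risk is substantial, and neither blinding nor spatial statistics can undo it. Moreover, scarring at tip depth is largely glial and gives essentially no second-harmonic signal.

The imaging itself is less troubling. Formalin adds autofluorescence but preserves fibrillar collagen, whose narrow emission can be separated with the usual filter. Silicon, insulation and tip metal may produce their own signals, which the unused array should reveal. The metal also absorbs laser light, but that same array allows a safe power to be found during setup. Saline should do little to fixed tissue over a few sessions, and twelve hours is plausible for stacks confined to the tips.

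The weakness therefore lies in the specimen. Good images could yield no correlation simply because the relevant tissue stayed in the animal, and that result could be mistaken for evidence that scarring does not matter. The offer mentions no brain tissue, although the project files should show whether any will be collected.

Before booking the microscope, she should establish whether the explant is terminal and the implanted cortex available. If so, she should spend her hours on sections at tip depth, matched to the electrode grid and imaged for collagen and the astrocyte marker GFAP, keeping the blinded grading, final-month amplitudes and spatial analysis. Otherwise, the array protocol can run as outlined, but as a single-device study of collagen retained after extraction, with no claim to have measured the scar around each tip.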